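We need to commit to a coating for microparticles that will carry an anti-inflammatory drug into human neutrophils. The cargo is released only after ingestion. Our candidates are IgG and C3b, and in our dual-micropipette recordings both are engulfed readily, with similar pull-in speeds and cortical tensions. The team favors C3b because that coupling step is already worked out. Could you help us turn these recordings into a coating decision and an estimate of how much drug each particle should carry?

Both decisions depend on how often a bound particle gets inside, and your recordings can overstate that. C3b and IgG can look identical under pipette delivery, yet in suspension many C3b beads remain on the surface while most IgG beads enter. You could therefore underdose with C3b. No general correction factor exists, so measure uptake in freely mixed samples first.

1. Covalently label the particles with an Atto647 oligonucleotide, then apply the opsonins at matched densities. Leave one batch unopsonized. Add a dye that escapes the quencher, such as FITC, to follow total association.

2. Shake about ten particles per cell in serum-free medium at 37°C, initially for 10–25 minutes. Titrate the coating to below the uptake plateau, since saturation conceals differences.

3. Move the samples to ice and halve them. Add complementary oligonucleotide bearing BlackBerry Quencher to one half, at 1 µM final, and buffer to the other. Fix both after ten minutes on ice.

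4. Run cells and free particles together on a flow cytometer, in separate gates. For free particles, divide quenched by unquenched fluorescence to get r, which should be close to zero.

5. Take background-subtracted Atto647 means over all neutrophils, Q with quencher and U without. The internalized fraction is (Q/U − r)/(1 − r), provided ingestion does not alter brightness. Compare within donors. Avoid percent-positive scores, since one ingested particle keeps a cell positive however many sit outside.

6. Confirm particle location by confocal microscopy. As an independent check, settle cells for 30 minutes on coverslips with matched coatings and score adhesion and spreading separately, ideally by reflection interference contrast. Count the cells that never start spreading too.

Choose the coating using that fraction together with total association. Multiplying it by associated particles per cell gives ingested particles per cell, and dividing your target dose per cell by this gives a first loading estimate. Confirm it with the finished carrier, since rankings may change with the particle. Your recordings remain useful for mechanics.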